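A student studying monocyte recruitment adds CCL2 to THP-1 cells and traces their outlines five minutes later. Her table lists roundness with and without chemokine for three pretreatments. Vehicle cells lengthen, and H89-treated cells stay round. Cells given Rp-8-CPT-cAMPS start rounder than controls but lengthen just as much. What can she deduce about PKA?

Such numbers arise from two molecules contesting PKA's regulatory sites. In a simplified model with antagonist concentration I,

activity = [cAMP]/([cAMP] + Ka × (1 + I/Ki)),

where Ka is the half-activating cAMP concentration and Ki the inhibition constant. Halving activity requires doubling the drug-free denominator, giving

IC50 = Ki × (1 + [cAMP]/Ka).

Thus rising cAMP can defeat an antagonist that works at rest, while ATP-competitive H89 keeps working. Gi coupling does not exclude this, since CXCL12 quickly elevates cAMP in CEM T cells, partly via calcium.

It follows that she should fix I and cut CCL2 three- to fourfold, keeping a clear vehicle response and subtracting each treatment's resting roundness. PKA contributes if inhibition appears, biosensor activation precedes lengthening, and the anchoring disruptor Ht31 also inhibits. She should report both doses.

The model is rough and its support comes mostly from one line, so she should image cAMP and look for PKA escaping inhibition at full dose. Lengthening despite suppressed PKA would point to H89's other targets.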